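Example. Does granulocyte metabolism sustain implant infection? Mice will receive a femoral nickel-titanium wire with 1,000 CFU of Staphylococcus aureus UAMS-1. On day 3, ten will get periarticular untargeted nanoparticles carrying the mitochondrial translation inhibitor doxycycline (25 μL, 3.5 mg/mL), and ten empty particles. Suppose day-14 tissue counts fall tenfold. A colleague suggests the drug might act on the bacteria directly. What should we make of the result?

Doxycycline inhibits mitochondrial translation because mitochondrial ribosomes resemble bacterial ones, and it is an established antistaphylococcal antibiotic. The question is whether enough reaches the bacteria to matter.

Each injection contains 87.5 µg. Spread through roughly 1 mL of tissue, that would be about 90 µg/mL, whereas susceptible S. aureus such as UAMS-1 is inhibited at roughly 0.1 to 0.5 µg/mL. Release of even a small percentage could inhibit growth. The particles are untargeted and placed beside the infection, and slow release would prolong exposure. Biofilm tolerance may prevent clearance, but it would still allow a tenfold reduction. Empty particles control only for the carrier.

Separating the mechanisms requires repeating the experiment with a strain carrying ribosomal protection, such as tet(M), after confirming resistance at these local concentrations, or disrupting mitochondrial function genetically in granulocytes. Granulocyte respiration should also be measured.

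The colleague is right. The treatment lowers bacterial burden, but direct antibiotic action is the likeliest explanation, and the result cannot establish that granulocyte metabolism sustains the infection.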